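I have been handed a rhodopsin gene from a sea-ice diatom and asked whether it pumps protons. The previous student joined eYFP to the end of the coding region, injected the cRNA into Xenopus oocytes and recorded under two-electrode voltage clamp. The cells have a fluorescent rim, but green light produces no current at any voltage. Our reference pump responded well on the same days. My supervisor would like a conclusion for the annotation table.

Before I enter a negative, I should test the untagged protein and a rebuilt fusion with an N-terminal leader and the Kir2.1 trafficking signal between rhodopsin and eYFP. A direct C-terminal tag can silence a working pump, and a fluorescent rim says nothing about activity. Even a small epitope can do this. Removing the tag alone may fail too, since an algal protein may barely reach the oocyte surface.

1. I will make the untagged version with its native C terminus.
2. I will trim any predicted N-terminal targeting peptide for the rebuilt fusion. Its order will be residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, my trimmed candidate, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.
3. I will run both beside the old fusion and our reference pump in the same oocyte batches, injecting about 30 ng of cRNA and incubating for two to three days at 16°C with 1 µM all-trans-retinal.
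4. I will record light responses from −120 to +30 mV.
5. If current appears, I will check that it survives replacing sodium with N-methyl-D-glucamine and chloride with aspartate. Across roughly pH 5.6–8.8, it should stay outward and weaken with external acidity and negative voltage. Reversal would suggest a channel and send me back to the clone, especially its conserved helix III arginine.

Rescue by tag removal alone would implicate the tag. If the leader raises both surface fluorescence and current, delivery was probably limiting. If everything stays silent, I need an independent assay with untagged protein.

This design rests on essentially one protein, and many rhodopsins tolerate direct fusions, so my own comparison will have to decide. For today, the table entry is "undetermined."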